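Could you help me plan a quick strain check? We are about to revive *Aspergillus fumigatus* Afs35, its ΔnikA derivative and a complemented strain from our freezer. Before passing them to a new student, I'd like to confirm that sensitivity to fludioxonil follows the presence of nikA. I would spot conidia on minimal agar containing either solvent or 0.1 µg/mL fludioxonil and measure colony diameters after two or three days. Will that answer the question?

Put all three strains on the same batch of 0.1 µg/mL plates, with matched solvent plates, just as you propose. That concentration inhibits wild-type growth by roughly 90%, and ΔnikA resists it, so the contrast should be plain.

A single concentration can mislead when you are measuring signaling at a high dose. In 18-hour mycelium treated for 15 minutes, ΔnikA still partly induces SakA target genes at 10 µg/mL, and it takes 0.1 or 1 µg/mL to show clearly that the response depends on the sensor. You are measuring colony growth, at a concentration that already separates the strains, so you don't need a dilution series.

1. Harvest fresh conidia from each strain under your usual containment, count them and adjust the suspensions to the same density. Unequal inocula make colonies harder to compare.

2. Cool the molten agar before adding fludioxonil, and mix it well. Add the same volume of solvent to the control agar, and pour all plates to the same depth.

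3. Spot equal volumes, leaving room for the colonies to spread. Prepare three plates per condition and let the spots dry.

4. Incubate everything together at 37 °C. Read all plates at the same time, before the control colonies touch.

5. Measure two perpendicular diameters per colony and average them. Divide each strain's diameter on drug by its own diameter on solvent, so that a difference in ordinary growth isn't mistaken for a drug effect.

6. Check that wild type is strongly inhibited. If it isn't, check its identity and remake the plates before interpreting the other strains.

7. Repeat with an independent spore harvest.

If ΔnikA keeps growing while wild type and the complemented strain are inhibited, conclude that sensitivity follows nikA and hand the strains over.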